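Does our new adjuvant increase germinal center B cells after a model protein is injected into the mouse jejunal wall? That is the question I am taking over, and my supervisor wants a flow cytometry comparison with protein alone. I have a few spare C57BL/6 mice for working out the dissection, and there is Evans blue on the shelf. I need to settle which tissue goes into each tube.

My comparison depends on picking the right nodes. A segment of mouse intestine drains to one or two, and those are the ones that respond to antigen injected there. Pooling the mesenteric chain would dilute the response I am looking for.

The Evans blue won't pick them out cleanly. Like Chicago blue, it spreads too far through the gut and its lymphatics. Nor can I grab any black ink, since Pelikan India ink doesn't visibly leave the site. AMI black Chinese calligraphy ink stays confined and gets to the node in seconds. I'm relying on a descriptive comparison with only one ink of each type, so I'll order precisely that one.

Its toxicity and persistence are unsettled, so I'll keep it out of the animals that must recover after immunization. In the spare mice, under non-recovery anesthesia, I'll raise a small subserosal pocket with 10 µl at the intended jejunal site and photograph the nodes at 1 minute. Then I'll take the nodes in those positions from both experimental groups and stain each one separately.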